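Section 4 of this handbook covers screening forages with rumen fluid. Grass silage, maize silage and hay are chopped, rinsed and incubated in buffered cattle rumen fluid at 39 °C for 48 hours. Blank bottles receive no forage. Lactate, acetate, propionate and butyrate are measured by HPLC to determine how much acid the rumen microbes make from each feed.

1. Sample every bottle, including blanks, immediately after adding rumen fluid. This matters most because silage already contains fermentation acids, and rinsing may leave some behind. Subtracting only the final blank would credit those acids to the rumen microbes.
2. Centrifuge promptly and freeze the supernatants, so that continuing metabolism does not shift the starting values.
3. Compare each forage with the blank at time zero, acid by acid. Never substitute another silage's values, since acid content varies between batches.
4. Take several samples during incubation. Lactate can accumulate and disappear well before 48 hours.
5. Subtract each bottle's starting concentration from its later concentration, then subtract the corresponding change in the blanks. This accounts for both the acid added with the feed and the background activity of the rumen fluid.
6. Report starting values, corrected changes and replicate uncertainty. Close agreement cannot rule out carryover, because replicates receive the same feed. Label the changes as net, since microbes consume acids as well as make them.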